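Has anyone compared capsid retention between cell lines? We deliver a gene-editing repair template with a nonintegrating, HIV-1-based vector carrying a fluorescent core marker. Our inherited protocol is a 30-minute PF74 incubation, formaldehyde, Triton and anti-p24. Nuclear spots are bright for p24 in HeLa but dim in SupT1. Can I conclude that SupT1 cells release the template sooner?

Your protocol has no methanol. PF74 strips antibody-blocking CPSF6 from capsids and suffices in HeLa, as does methanol alone, but SupT1 and primary CD4+ T cells stain poorly without both. Other cells, macrophages included, need separate validation.

Try 15 µM PF74 for two hours, formaldehyde, then ice-cold methanol for ten minutes. Work down to the shortest effective incubation, comparing spots per nucleus with DMSO, because reports conflict on disappearance. Omit PF74 when measuring template exposure, capsid integrity or position, since it can itself open capsids, expose DNA and evict complexes from speckles.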